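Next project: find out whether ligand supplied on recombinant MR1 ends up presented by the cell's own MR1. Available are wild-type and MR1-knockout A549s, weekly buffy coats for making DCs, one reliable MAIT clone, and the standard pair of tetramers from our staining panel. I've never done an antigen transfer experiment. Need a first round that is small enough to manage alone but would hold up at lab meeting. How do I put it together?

Compare wild-type and MR1-knockout A549s in an IFN-γ ELISPOT with your clone. Save DCs for round two, since they lack a matched knockout.

Pulse both lines for four hours with 5-OP-RU tetramer at 0.2, 2 and 20 nM, then wash three times to limit direct stimulation by leftover tetramer. Plate 20,000 A549s with about 2,000 clone cells overnight, in triplicate. These controls fit on the same plate:

- Give both lines medium to establish background, and 20 nM 6-FP tetramer to check ligand specificity.
- Give both free 5-OP-RU or E. coli supernatant to confirm that only wild-type cells present.
- Test the clone alone, with each tetramer dose and with PHA, to measure direct activation and responsiveness.
- Add PHA to clone with each line to check that the knockout doesn't suppress responses.

A dose-dependent response with wild-type cells that disappears with the knockout supports transfer. Equal responses suggest carried-over tetramer. If neither works, repeat without washing, then try DCs, which take up protein more efficiently. Run it on three separate days.

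With DCs, titrate both tetramers down to about 0.02 pM and choose a dose where only 5-OP-RU stimulates. They need far less reagent, and the 6-FP control can give spots at high doses.

Expect to be asked whether the stock contains free ligand. Spin some through a 10 kDa filter and test the filtrate immediately on wild-type cells. Inactive filtrate argues against that, though ligand could still escape during culture. Restoring MR1 in the knockout is the strongest follow-up.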